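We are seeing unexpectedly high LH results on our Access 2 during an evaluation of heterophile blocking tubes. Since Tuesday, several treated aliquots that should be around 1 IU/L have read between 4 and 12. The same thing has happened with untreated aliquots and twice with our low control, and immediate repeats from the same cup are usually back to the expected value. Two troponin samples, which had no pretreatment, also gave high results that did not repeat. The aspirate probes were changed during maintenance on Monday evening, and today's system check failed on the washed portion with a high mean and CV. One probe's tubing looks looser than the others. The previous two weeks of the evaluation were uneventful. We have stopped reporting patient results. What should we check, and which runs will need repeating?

Start with the loose aspirate probe tubing. Poor aspiration leaves unbound conjugate in the vessel, giving sporadic highs in sandwich assays such as LH and troponin. The timing and failed washed check fit, and the untreated fliers point away from the blocking tubes.

Reseat that tubing, or replace it if stretched or split. Check that all the aspirate probes are correctly seated, move freely and aren't bent or blocked, then prime and repeat the system check. If it still fails, swap in clean probes and inspect the peristaltic pump tubing, then look for bubbles or leaks in the wash dispense lines. If that doesn't fix it, call Beckman with the system check printouts.

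Before resuming, get a passing system check, redo any calibrations made since Monday evening, and pass QC on every assay. I'd also run 20 to 30 replicates of the low LH control, because one good result can't exclude an intermittent fault.

Repeat all evaluation runs since Monday's maintenance, including those that looked normal, with treated and untreated aliquots together. The previous two weeks can stand. If a reproducible rise appears only in treated aliquots after the repair, check both portions on another platform, since blocking tubes can themselves falsely raise Access LH in some sera.

Retest patient samples from the same window across all assays, remembering that competitive assays may have read falsely low. Do troponins first, on another analyzer, and phone clinicians about any changed results now. Request redraws where samples are past their stability limits.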